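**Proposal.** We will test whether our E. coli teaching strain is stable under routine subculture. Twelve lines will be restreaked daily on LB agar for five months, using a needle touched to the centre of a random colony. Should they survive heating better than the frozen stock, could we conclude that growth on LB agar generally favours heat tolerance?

**Review.** The claim covers a whole population, but only one part is carried forward. A step that retains members unevenly can create the pattern later credited to biology. Fungal surveys suffer this when filters discard certain groups' inexplicably poor sequence reads, inflating every other group.

Your needle is the filter, and it rejects the rim. Centre-picked lines end up more stress-tolerant and slower-growing than edge-picked ones, probably because the centre is starved. You could therefore attribute to the medium something your picking encouraged.

Since the sampling site itself selects, give every cell an equal chance. At each transfer, scoop the complete, randomly chosen colony into 1 mL of sterile buffered saline, vortex away all clumps, and restreak from the suspension.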